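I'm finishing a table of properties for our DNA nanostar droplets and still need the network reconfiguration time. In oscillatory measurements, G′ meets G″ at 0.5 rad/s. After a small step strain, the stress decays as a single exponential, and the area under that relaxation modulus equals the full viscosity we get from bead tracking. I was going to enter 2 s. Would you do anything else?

Go ahead and enter 2 s. Inverting the crossing becomes misleading when a second, faster relaxation has more than about a quarter of the slow one's viscosity. In that case, you would fit two Maxwell components and quote the longer time.

Your step experiment rules that out, because one exponential accounts for the entire viscosity, leaving no appreciable share for faster motion. For such a fluid, the relaxation time is the reciprocal of the angular crossover frequency. Calculate that reciprocal for each droplet, and report the average with its uncertainty.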